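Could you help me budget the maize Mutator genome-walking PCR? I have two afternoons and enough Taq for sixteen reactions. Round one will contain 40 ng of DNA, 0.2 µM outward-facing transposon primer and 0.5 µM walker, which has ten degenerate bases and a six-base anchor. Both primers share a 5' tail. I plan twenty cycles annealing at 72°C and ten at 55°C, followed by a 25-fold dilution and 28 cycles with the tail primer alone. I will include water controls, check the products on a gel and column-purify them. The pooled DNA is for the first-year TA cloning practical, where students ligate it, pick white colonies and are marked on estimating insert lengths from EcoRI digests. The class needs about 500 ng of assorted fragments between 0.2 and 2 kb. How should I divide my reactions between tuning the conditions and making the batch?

Your class needs only a mixture of clonable fragments of sensible sizes, and that sets how much tuning is worth doing.

Because both primers carry the same tail, round two can amplify molecules with the walker at both ends as well as real Mutator flanks. A six-base anchor will find a great many sites in maize, so I would expect plenty of those products despite your twenty stringent cycles. That would matter if you were mapping insertions. Your students are measuring insert lengths, though, and an anonymous piece of maize serves them just as well.

Could the products be too short? Matching ends tend to make short molecules fold into panhandles that amplify poorly, which works in your favour, while extension time limits the long ones. Your gel will show where the balance falls. Taq supplies the A overhangs for cloning, and the column removes leftover primers. Some inserts will contain an EcoRI site, but students can add up the bands.

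Quantity is unlikely to be limiting either. A productive 50 µl reaction can give around a microgram, so a handful should cover 500 ng even after purification losses. Each first-round tube, diluted 25-fold, also provides far more template than you can use. I am fairly confident that your conditions will do as written.

So I would set aside no reactions for tuning. On the first afternoon, run two first-round reactions and a water control. On the second, run six 50 µl second-round reactions, along with the diluted first-round control and a fresh water control. Check them on the gel as planned, counting a smear or many bands across roughly 0.2 to 2 kb as success, then pool, purify and measure the DNA. That uses eleven reactions and leaves five spare.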